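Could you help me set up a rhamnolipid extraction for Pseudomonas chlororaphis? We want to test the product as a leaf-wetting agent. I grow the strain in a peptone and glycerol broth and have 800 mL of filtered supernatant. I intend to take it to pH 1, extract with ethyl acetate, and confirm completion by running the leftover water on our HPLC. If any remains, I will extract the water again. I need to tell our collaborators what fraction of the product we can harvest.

Peptone combined with pH 1 is what stands out. Added peptides and strong acid both encourage an interphase, a layer between water and solvent that can withstand centrifugation and appears to hold rhamnolipid. Your water could lose over 98% of its product while the solvent gains only a quarter to two thirds. Another extraction of that water would miss the loss. Too little acid also produces an interphase, so you need to find the pH where it is smallest.

1. Regrow in minimal medium if your strain produces well there. You can try the existing broth, but pH control alone may not clear it.
2. Put aside untreated supernatant as your HPLC reference.
3. Prepare twelve 20 mL aliquots, three each at pH 2, 3, 4 and 5. Use HCl, and bring any that go too low back with NaOH before adding solvent. I would expect about 3 to do best in minimal medium, although that expectation comes from a single P. putida system.
4. Give each 4 mL of ethyl acetate and shake at room temperature for 30 minutes at roughly 250 rpm.
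5. Centrifuge, note how much material sits at the boundary, and measure both layers. You will get back less than 4 mL of solvent because some dissolves.
6. Draw off the clear top layer and store the interphase until your figures add up. Rinsing it with fresh solvent might release product, but that is untested.
7. Assay the reference, water and solvent. Multiply concentrations by the corresponding volumes to get masses S, A and O. Recovery is O/S, removal is (S − A)/S, and the gap estimates what the interphase holds.
8. For supporting evidence, assay aqueous protein before and after. A larger drop tends to accompany a larger interphase.
9. Process the bulk at the pH with the greatest O/S and the cleanest boundary.

Give your collaborators O/S, because that is the fraction you actually harvest.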